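To identify peptides without a genome, researchers can build a search database from sequences predicted from their mass spectra. Keeping doubtful predictions reduces correct identifications, because wrong sequences of equal mass win spectra away from the true ones.

A rapid test strip may use the same antibody to tag and to trap its target. More tagging antibody can then give a fainter line, probably by filling the sites needed for trapping.

In both, a helpful-looking addition takes places that something else needs.

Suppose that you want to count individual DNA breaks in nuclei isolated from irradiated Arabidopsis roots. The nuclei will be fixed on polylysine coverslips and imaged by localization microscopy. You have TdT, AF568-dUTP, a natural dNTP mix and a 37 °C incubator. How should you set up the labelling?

Look for rivals seeking the same places, since the weaker one will be underrepresented.

| Case | Places | Rival | Loser |
|---|---|---|---|
| Search | Spectra | Wrong sequences | True peptides |
| Strip | Target sites | Tagging antibody | Trapping antibody |
| Nuclei | Positions in new tails | Natural dNTPs | Dye-dUTP |

Ordinary TUNEL labelling, with excess dNTPs for an hour, misses breaks in fixed cells. Natural nucleotides are probably added so much faster that some tails contain no dye. Suspect the same in plant nuclei, which would then look less damaged than they are.

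Begin with the dye in excess, using 50 µM dye-dUTP and 10 µM total dNTPs for about 12 hours at 37 °C, dark and humidified. Test the suspicion by raising only the dNTPs on one batch of nuclei, which should lower counts if they compete. Then vary the time, and adopt conditions where background-subtracted counts plateau and a no-TdT control remains low.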